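Surfaces that seem to take no part in an experiment can collect a dilute substance through many weak contacts.

Soil columns for measuring leaching of the pollutant PFOS often stand on sand. The grains bind little, but the air-water boundaries in drained sand hold the compound back, so the outflow understates what the soil releases.

Microscopists embed microbes in agarose before dyeing their newly made protein. Background rises, possibly because the gel keeps dye, and faint cells disappear. In both cases, a mere support seems to become a store.

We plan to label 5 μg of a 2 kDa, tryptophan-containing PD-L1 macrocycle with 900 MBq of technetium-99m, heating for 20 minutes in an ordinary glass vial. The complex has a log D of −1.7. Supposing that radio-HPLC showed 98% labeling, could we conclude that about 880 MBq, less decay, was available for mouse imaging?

Here too, very little material meets a large surface, and whatever binds escapes a measurement of the liquid. The vial corresponds to the drained bed or gel, and the HPLC sample to the outflow. We could conclude that the dissolved tracer was pure, but might overestimate the supply fivefold.

At this mass, ordinary glass can keep over 80% of the activity, because a water-loving complex can still have sticky hydrophobic residues. That figure is thinly supported, but budget on it until recovery is known. A sand bed can be omitted, whereas a vial has to be made less retentive.

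1. Test 5, 15 and 30 μg of peptide in silanized glass at the intended volume and heating, including an untreated vial.
2. Assay the withdrawn liquid and emptied vial. Recovery is decay-corrected withdrawn activity divided by starting activity.
3. Check biodistribution. Modest carrier need not harm imaging, since tumor uptake can peak around 100–300 GBq/μmol.
4. Confirm the chosen mass at full scale. Here, 15 μg gives 120 GBq/μmol.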